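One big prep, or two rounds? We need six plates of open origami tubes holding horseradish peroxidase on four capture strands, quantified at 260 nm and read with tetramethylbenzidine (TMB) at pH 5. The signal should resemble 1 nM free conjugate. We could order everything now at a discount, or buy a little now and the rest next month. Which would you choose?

Best answer: Ordering everything means guessing how much catalysis each DNA particle delivers. Absorbance includes unoccupied particles, and tethering a catalyst in a cavity may alter its performance. Your six plates' worth might not cover one.

Per mole, such tubes can give a fifth of the free rate with o-phenylenediamine and less with TMB (pH 5, occupancy unknown). That isn't universal across labs: well-loaded closed cages can deliver 9–10 times free turnover (ABTS, pH 7.5), and the explanation is untested.

Take two rounds, and spend the first on measurement. Run 0.1, 0.3, 1, 5, 10, 20 and 40 nM tubes against 1 nM conjugate mixed with non-capturing origami, matching pH, salts and solvent. Find the concentration that matches the reference's initial slope, and size the second order from it, allowing for repeats and purification losses.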